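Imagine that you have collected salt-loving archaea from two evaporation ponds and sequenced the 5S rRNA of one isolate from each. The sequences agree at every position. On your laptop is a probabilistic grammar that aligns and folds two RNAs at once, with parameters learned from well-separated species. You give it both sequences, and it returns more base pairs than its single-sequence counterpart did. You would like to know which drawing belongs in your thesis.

Data like these arise because ribosomal RNA changes slowly, so close relatives often share a sequence. Your model, however, apparently learned that unchanged positions tend to pair, and now everything is unchanged. Expect no net gain in true pairs, and expect the percentage of predictions that are correct to fall, perhaps by up to ten points. Use the single-sequence drawing, or refold with a relative of around 55–80% identity. This effect has not been widely tested, so check your program by folding known structures alone and against themselves, counting correct and total predicted pairs.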